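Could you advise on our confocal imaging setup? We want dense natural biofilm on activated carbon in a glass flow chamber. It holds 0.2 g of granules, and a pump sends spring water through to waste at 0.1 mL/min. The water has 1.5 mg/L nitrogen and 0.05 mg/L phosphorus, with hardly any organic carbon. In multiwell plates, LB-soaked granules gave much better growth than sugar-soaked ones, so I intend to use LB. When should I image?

Switch to sucrose, adsorbed at 24 mg per dry gram, and image around day eight, since the peak is temporary. Your wells had a fixed mineral stock, which favoured LB because it carries nitrogen and phosphorus. Your chamber keeps importing both. Concentration × flow × time ÷ carbon mass gives about 8.6 mg nitrogen and 0.29 mg phosphorus per gram over eight days, against needs of roughly 1.2 and 0.26 mg. Sucrose stays bound meanwhile and can support several times more biofilm. Waters differ, so run an LB chamber alongside.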